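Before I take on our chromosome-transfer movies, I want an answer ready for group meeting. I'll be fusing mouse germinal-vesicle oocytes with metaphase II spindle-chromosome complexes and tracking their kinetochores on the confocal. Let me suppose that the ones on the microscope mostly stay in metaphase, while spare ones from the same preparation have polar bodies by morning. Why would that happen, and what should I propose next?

That pattern is how these oocytes behave. During confocal time-lapse their chromosomes gather on a single spindle, but most cells never begin anaphase. Take away the imaging and the block goes too. I can say firmly that the arrest depends on the imaging procedure and that the transfer is insufficient to cause it.

The mechanism is still open. Light is a candidate, and so are conditions in the chamber, so I mustn't announce photodamage. It's tempting to add that the extra chromosomes make the cells fragile. They may, but shams given only cytoplasm often fail on the microscope too, and filming could be hurting all fused germinal-vesicle oocytes to a similar degree.

A filmed sham alone won't distinguish those possibilities, because I need to know how far each group falls from its own baseline. I'll therefore inject reporters throughout, prepare transfers and shams, and assign some of each to the confocal and some to the incubator. At one shared endpoint I'll count polar bodies, then use spreads to verify that the chromosomes segregated. I'll repeat that over several preparations.

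If filming consistently depresses division much more in transfers, I can argue for sensitization. If the drops are similar, I can't. Any effect I assign to the transfer itself must show up between the two incubator groups.

Since we want movies, my first adjustment will be a smaller light dose or better chamber conditions. Neither is a proven cure, so unfilmed siblings will accompany those runs to show whether division comes back. Meanwhile, stalled cells can still tell me about orientation, as most transferred dyads on the spindle are bi-oriented.

At the meeting I'll present this as anaphase failure under live imaging and propose the four-group experiment as our next run.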